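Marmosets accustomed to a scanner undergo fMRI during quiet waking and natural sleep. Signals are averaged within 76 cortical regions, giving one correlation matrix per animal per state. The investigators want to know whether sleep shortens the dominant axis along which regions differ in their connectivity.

Each matrix row describes one region's coupling to the others. If sleep makes rows more alike, the principal gradient's range, its maximum minus its minimum, should shrink. That change must survive two operations before diffusion embedding.

First, density d retains about 76d entries per row. The default 10% leaves roughly eight, erasing changes among weaker connections.

Second, rows x and y have cosine similarity c = x·y/(‖x‖‖y‖), which the default normalized angle kernel converts to 1 − arccos(c)/π. Similarities of 0 and 0.5 become 0.5 and 0.67, so their gap falls to a third.

It follows that both operations need varying. Prespecify cosine at 10% density, and add normalized angle at 10%, 50% and 90%. Hold alpha, which has little influence, at 0.5. Verify that all graphs are connected, because fragmentation pushes eigenvalues toward one and inflates λ/(1−λ) scaling. If any fragments, increase density for every scan. Calculate standardized sleep-minus-waking differences within each setting and present them all.

This mechanism is plausible but untested, and support comes from limited macaque data. Check that the direction holds across settings and reverses on waking.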